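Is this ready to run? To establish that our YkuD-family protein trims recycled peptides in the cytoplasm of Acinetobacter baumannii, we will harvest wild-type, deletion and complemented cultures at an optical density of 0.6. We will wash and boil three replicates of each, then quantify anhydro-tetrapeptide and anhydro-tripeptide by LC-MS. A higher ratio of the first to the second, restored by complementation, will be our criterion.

Your criterion treats two compounds as the input and output of one reaction, although both also arrive ready-made. In any such system, their ratio follows the incoming mixture as well as the local conversion.

The incoming mixture here is shed by the wall, and a periplasmic L,D-transpeptidase determines much of its tripeptide content. Deleting that enzyme would satisfy your criterion, reproducibly and with full rescue. Boiling also pools periplasm with cytoplasm, so nothing in the plan would stop you from mislabeling a wall enzyme as a cytoplasmic L,D-carboxypeptidase.

Since the ratio cannot tell those two losses apart, the plan needs three additions. Put UDP-MurNAc-tetrapeptide on the target list, as it builds up when recycled peptides go untrimmed. Split each harvest and profile the sacculi after muramidase digestion, where loss of 3-3 cross-links and tripeptide stems would reveal a transpeptidase. Add an ampG deletion to both wild type and mutant, and sample cells and medium. With import blocked, a cytoplasmic enzyme should no longer affect anhydro-tetrapeptide. Until then, claim only that the gene affects the balance of turnover products.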